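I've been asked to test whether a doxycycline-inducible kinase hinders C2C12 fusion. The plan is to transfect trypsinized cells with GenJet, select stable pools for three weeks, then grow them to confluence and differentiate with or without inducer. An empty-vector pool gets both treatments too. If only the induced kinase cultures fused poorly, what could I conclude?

Doxycycline toxicity comes to mind first, but that would show in the treated empty-vector pool.

What about rough handling ahead of a functional test? Freshly stressed cells can fail at their next task, which may be why T cells digested out of the brain's outer membrane reportedly survive stimulation poorly. C2C12 cells differentiated straight after GenJet suspension transfection make few myotubes, probably for a similar reason.

But that requires recently treated cells. Mine will be their descendants, three weeks on, and the uninduced half of the same pool would have fused well despite an identical history.

I'll transfect as planned. If the pattern holds across independent pools, I'll conclude that expressing the kinase reduces myotube formation.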